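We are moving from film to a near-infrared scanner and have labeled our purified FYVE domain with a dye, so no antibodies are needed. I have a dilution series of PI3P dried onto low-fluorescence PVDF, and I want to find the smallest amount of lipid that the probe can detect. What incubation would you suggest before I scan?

Each fluorescent spot arises where probe reaches exposed lipid head groups. Blocking beforehand may bury those groups and weaken or abolish the signal, and a better scanner cannot recover probe that never bound.

Dilute your domain to 1–5 µg/mL in newly made 3% BSA in PBS with 0.1% Tween 20. Put the dry membrane straight in, so binding and blocking proceed together. Rock for 1.5 hours at room temperature in darkness, then wash.

The benefit is unestablished for your setup, so scan a pre-blocked twin, matched for probe time, beside it.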